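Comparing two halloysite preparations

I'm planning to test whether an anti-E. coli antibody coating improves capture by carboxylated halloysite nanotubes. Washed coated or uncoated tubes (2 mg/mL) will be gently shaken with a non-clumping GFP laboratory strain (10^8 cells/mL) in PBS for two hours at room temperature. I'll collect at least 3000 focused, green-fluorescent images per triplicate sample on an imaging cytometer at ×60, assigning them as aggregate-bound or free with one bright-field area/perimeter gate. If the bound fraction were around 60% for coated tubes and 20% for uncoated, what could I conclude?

I'll follow a bacterium from the suspension to the final count. During shaking it can stay free, attach to nanotubes or join other cells, and my shape gate might mistake a cell clump for a nanotube aggregate. But the strain doesn't clump, and washing removes most of the loose antibody that could agglutinate it. A free cell might also pass the camera beside an aggregate, although that should happen similarly at equal tube and cell concentrations. To erase my difference, such errors would have to affect an extra 40% of events in the coated sample alone, which seems unlikely. The saved images let me check.

Next I ask what gets missed. A cell carrying one small tube may be scored as free, large aggregates may settle or fail the focus criterion, and an aggregate holding several cells counts only once. These effects mostly understate capture, probably more so for the better binder, so they are unlikely to create the advantage.

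I would conclude that the antibody coating improves capture under these conditions, raising aggregate-bound fluorescent events from about 20% to 60%, or threefold. I would report those as percentages of events, since they are not exact fractions of individual cells.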